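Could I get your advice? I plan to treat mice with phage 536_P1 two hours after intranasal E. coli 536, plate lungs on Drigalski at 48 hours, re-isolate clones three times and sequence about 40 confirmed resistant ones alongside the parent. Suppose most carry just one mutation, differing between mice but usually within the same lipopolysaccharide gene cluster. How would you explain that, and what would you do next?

The first thing I would consider is whether the mouse passage and re-isolation could produce that pattern themselves. E. coli acquires roughly one mutation per thousand genome replications, so a few hundred generations might leave an occasional passenger in a clone. They would not repeatedly put the sole mutation in one cluster. Host selection is also a poor explanation, since complement and antimicrobial peptides generally favour intact lipopolysaccharide (LPS).

Drigalski deserves a thought because it was designed for enteric bacteria whose intact outer membrane excludes deoxycholate and crystal violet. Deep-rough mutants have a weaker barrier and may plate poorly. That could make you undercount resistance and miss the most severe truncations, but it works against LPS mutants, so it cannot explain their predominance. Plating some homogenate on LB in parallel would show the size of any loss.

Phage carried over in the homogenate could also select mutants on the plate. This would matter if most bacteria reaching the agar were sensitive and were killed there. Washing the bacteria before plating, and checking that counts scale with dilution, would address it. Even then, the phage would be the selecting agent, and only the place of selection would change.

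I would read your result as convergent selection by 536_P1 for loss or alteration of its receptor, most likely LPS. Many different single mutations can disrupt that pathway, so each mouse yields its own. Identical clones from one mouse should count as one event. Next, complement representative mutants and rebuild one or two mutations in the parent, then test plaquing and adsorption and examine the LPS on a silver-stained gel. Finally, measure serum sensitivity and virulence in the lung. I would expect many of these mutants to be attenuated, which would help explain how treatment can succeed even when resistance appears.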